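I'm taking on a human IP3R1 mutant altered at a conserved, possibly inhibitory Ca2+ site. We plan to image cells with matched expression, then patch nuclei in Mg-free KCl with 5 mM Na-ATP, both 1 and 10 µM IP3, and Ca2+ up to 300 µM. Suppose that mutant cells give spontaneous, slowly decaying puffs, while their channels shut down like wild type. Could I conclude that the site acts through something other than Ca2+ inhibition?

The two assays would differ in more than the presence of a cell. One leaves a modulator at its natural level, while the other swamps the protein with it. Agreement between genotypes at such an extreme says little about how they behave lower down, where a lost regulatory contact may count.

For this receptor the modulator is free ATP. Magnesium binds most of the cytosol's supply, but my pipette would hold some thirty times the EC50 of 150 µM. The puffs could therefore be reporting weak inhibition correctly, while the patches sent me hunting for an accessory protein that I don't need.

So I couldn't draw that conclusion. Saturating ATP can fully mask faulty Ca2+ inhibition in IP3R1, although the evidence is limited to one site and the explanation is open. It does so at both IP3 concentrations, so their agreement would be no reassurance. I'll move the main comparison to 100 µM Na-ATP and 1 µM IP3, rebuffer and measure free Ca2+, and put most patches on the wild-type descent, looking from 30 to 300 µM. The 5 mM series stays as a second condition. If masking explains the mismatch, the mutant should activate normally but stay more active along that descent at 100 µM ATP.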